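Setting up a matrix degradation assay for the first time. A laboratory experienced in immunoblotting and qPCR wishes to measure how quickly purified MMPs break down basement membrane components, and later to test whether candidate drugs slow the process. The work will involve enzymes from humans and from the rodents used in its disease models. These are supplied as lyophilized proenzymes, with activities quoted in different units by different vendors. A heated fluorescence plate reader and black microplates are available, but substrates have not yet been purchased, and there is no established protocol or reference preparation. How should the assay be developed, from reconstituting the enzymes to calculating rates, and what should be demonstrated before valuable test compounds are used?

Establish the assay with MMP9 or MMP2 and DQ gelatin, then try DQ collagen IV, which is more relevant but cleaved much more slowly. Also buy a quenched MMP peptide, GM6001 and bacterial collagenase.

Reconstitute enzymes as directed and freeze single-use aliquots at −80 °C. Use 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM CaCl2 and 0.05% Brij-35. Activate with 1 mM APMA (a toxic mercurial) at 37 °C, sampling over 1 to 24 hours to find each enzyme's activity plateau. Ignore vendor units: titrate active sites with TIMP-2 or TIMP-1 on the peptide, and reserve one batch as your reference.

In 100 µL, try 0.1 to 5 nM enzyme with 10 µg/mL gelatin, or 1 to 100 nM with 25 µg/mL collagen IV. Read sealed plates at 37 °C and 485/525 nm, for an hour with gelatin or several with collagen. Subtract substrate-only blanks and fit the early linear slope. A complete collagenase digest converts fluorescence to fraction cleaved.

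Before using valuable compounds, show rates proportional to enzyme, tolerance of 1% DMSO, Z′ above 0.5 and a GM6001 IC50 reproducible over three days. Validate each enzyme and substrate pairing separately, since orthologs can differ. At 1 nM, human MMP9 digests DQ collagen IV (a human protein), but active mouse MMP9 may read blank. Check this with your reagents, and plan on gelatin or peptide for mouse MMP9 drug tests and species comparisons. Confirm key results by immunoblotting digests of unlabeled collagen IV, because labeled material may not behave natively.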